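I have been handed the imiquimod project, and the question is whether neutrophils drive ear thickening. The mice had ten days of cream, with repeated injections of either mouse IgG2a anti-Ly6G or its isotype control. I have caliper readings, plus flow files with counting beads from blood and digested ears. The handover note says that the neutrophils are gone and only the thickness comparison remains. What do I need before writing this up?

I need to know what increased, too. Murinized anti-Ly6G can clear neutrophils while raising monocytes, which might conceal a thickness effect or produce one. Evidence for that rise is thin, so I'll check our files, comparing monocytes per microliter and per ear with the inflamed isotype group. Percentages would climb just because neutrophils left. If counts are convincingly steady, I can proceed. If they rise, I'll repeat with rat 1A8 and its own isotype before interpreting thickness, confirming that this weaker regimen substantially lowers ear neutrophils and leaves monocytes unchanged.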